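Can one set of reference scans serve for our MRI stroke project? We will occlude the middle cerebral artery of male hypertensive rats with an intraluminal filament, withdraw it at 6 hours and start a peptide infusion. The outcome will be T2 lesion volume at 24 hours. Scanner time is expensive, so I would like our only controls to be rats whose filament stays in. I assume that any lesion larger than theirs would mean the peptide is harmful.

You also need vehicle rats whose filament comes out at 6 hours. Otherwise, you cannot separate the peptide's effect from the effect of restoring flow.

In adult male spontaneously hypertensive rats with a snare ligature, reopening at 6 hours gives 24-hour TTC infarcts about 1.5 times the permanent volume, with more swelling. Release at 2 to 4 hours roughly matches permanent occlusion, so experience with shorter occlusions gives no warning. Findings vary between labs, and you are using a different occluder and readout, so take this as a reason to check your own preparation.

1. Randomize pilot rats to withdrawal at 6 hours or permanent occlusion with a sham withdrawal.
2. Give both groups the same anesthesia and access to food. Measure glucose before withdrawal, because it rises when fasted rats eat between operations.
3. Verify that flow returns, for example with angiography or perfusion imaging.
4. Scan every rat 24 hours after occlusion begins, and have the images traced blind.
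5. For each slice, subtract normal-appearing ipsilateral area from contralateral hemisphere area, multiply by slice thickness, and sum over contiguous slices. Do not count on this correction to erase any excess. Report swelling as the contralateral to ipsilateral hemisphere ratio, which falls below 1 with edema.
6. If withdrawal gives larger lesions, rescan at 7 days or later before claiming that more tissue is lost. If it does not despite verified reflow, drop the allowance for larger lesions.
7. Size the main experiment at about 16 × (SD / difference)² + 1 rats per group, using your pilot SD and the smallest peptide effect that matters. This gives 80 percent power at a two-sided 5 percent level, before exclusions.

Book scanner time for permanent, reopened vehicle and reopened peptide groups, and base your verdict on the difference between the last two.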